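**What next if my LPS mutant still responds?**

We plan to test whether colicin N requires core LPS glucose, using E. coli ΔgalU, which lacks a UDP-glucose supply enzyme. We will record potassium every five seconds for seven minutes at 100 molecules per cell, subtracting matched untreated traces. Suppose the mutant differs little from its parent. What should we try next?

**Best answer**

Spontaneous leakage is the usual suspect, but your subtraction covers that.

Look instead at the assumption that damaging a pathway empties it. Sensitive responses can run on what is left. The "kinase-dead" K78I form of LKB1 restores gene expression in cells lacking that enzyme, probably because it retains a little activity.

Your deletion probably spares some glucose-bearing LPS, and 100 colicin molecules need few receptors. Near-normal efflux is what ΔgalU gives, so calling the glucose dispensable would be a mistake.

Next, block attachment, which a supply deletion need not do. Run ΔwaaG, lacking the glucose transferase, and ΔwaaF beside your two strains, three times independently. Both should match their untreated controls. Judge them by efflux, because growth assays make ΔwaaG and ΔgalU look alike. Then examine the ΔgalU LPS to see whether any complete core remains.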